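Anyone footprinting DNA would assume that a thymine substitute stays uncut in reactions meant for guanine and adenine. Yet aminoallyl-dU is cleaved, for unknown reasons, and its extra gel bands can throw off the numbering of the sequence.

Mass spectrometrists similarly count on discharge sources to ionise molecules whole. In very dry gas, small ketones shatter instead, probably because a more energetic proton donor takes over. In each case, the procedure manufactures pieces that the sample never contained.

Users of our synthesis facility may face this choice.

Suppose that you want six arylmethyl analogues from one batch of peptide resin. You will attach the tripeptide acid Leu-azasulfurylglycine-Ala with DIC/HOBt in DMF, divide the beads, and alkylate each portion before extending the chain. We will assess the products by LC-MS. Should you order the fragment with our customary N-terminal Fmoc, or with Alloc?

Either way, an unusual building block will meet chemistry developed for ordinary ones, which may cut where no cut was intended. Azasulfurylglycine corresponds to the modified base or ketone, and activation to the cleavage reagent or source. The fragment can deliver mostly leucine alone, spoiling all six analogues. Deprotonation of the sulfonyl-bound hydrazide nitrogen is probably responsible. Unlike extra gel bands, missing residues cannot be corrected by reinterpretation.

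Choose Alloc, and reserve Fmoc for temporarily protecting that nitrogen, which lets the fragment couple intact. Install it on the tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), then free the acid with TFA. Couple, cap, and treat with 20% piperidine twice for 30 minutes. Alloc survives, so you can then alkylate with arylmethyl bromide and tetraethylammonium hydroxide (3 equivalents each) for 18 hours.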